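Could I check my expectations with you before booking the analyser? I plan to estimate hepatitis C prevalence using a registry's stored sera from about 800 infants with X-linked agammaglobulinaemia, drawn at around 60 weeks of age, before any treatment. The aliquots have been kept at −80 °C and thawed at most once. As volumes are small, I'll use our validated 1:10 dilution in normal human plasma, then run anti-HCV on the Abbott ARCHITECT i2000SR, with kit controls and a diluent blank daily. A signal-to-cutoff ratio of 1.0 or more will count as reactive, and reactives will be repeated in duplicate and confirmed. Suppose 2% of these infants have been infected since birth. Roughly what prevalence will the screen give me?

The ARCHITECT anti-HCV assay captures antibodies on recombinant viral antigens, so it only finds an infection if the patient has made antibody to it. Infants with X-linked agammaglobulinaemia have almost no mature B cells and make little or no specific antibody. Yours are untreated, so there is no donor immunoglobulin either. That leaves maternal IgG, but with a half-life of roughly three to four weeks, it has been through some fifteen to twenty halvings by 60 weeks, and you then dilute it tenfold.

Could infected infants still show up as slightly raised signals below the cutoff? That would need a weak but real antibody response, which few of these children could mount. Values in that range would mostly be background, so lowering the threshold wouldn't recover your cases.

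So I'd expect a prevalence close to 0%, with nearly all of the roughly 16 infected infants missed. You might see an occasional reactive from non-specific binding or a trace of maternal antibody. The kit controls and blank would pass, and repeating reactives does nothing about false negatives.

I wouldn't book this run. Test for HCV RNA by RT-PCR instead, since sera kept at −80 °C and thawed at most once should be suitable. Viral loads are usually high enough to tolerate a tenfold dilution, though you'll need to validate it for that assay with RNA-negative diluent. HCV core antigen is a less sensitive alternative.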